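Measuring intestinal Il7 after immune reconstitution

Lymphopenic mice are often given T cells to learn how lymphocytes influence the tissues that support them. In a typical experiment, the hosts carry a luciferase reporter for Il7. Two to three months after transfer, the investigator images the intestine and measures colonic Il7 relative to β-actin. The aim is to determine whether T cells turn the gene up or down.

The usual first move is to treat each assay as confirmation of the other. However, light reflects producer number multiplied by activity per producer, while normalized qPCR largely cancels producer number when those cells supply much of the RNA, as colonic epithelium does.

This matters because surplus IL-7 makes the epithelium hyperplastic in lymphopenic mice. Transferred T cells consume the surplus, reversing the hyperplasia and apparently releasing Il7 from IL-7 receptor-dependent repression. The organ can become clearly dimmer while Il7/β-actin rises modestly. Test number and expression separately.

1. Measure crypt height, producers per crypt and the Ki67-positive fraction at eight to twelve weeks. This is the most important step, since cell loss dominates the image.
2. Measure excised-colon light and Il7/β-actin at that same time point.
3. Include Rag-deficient hosts lacking the IL-7 receptor. They should have no hyperplasia, start with higher Il7 mRNA and remain unchanged by transfer. Receptor-competent recipients should rise toward them.
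4. Transfer receptor-deficient T cells, verifying engraftment. Hyperplasia should persist if consumption is responsible.
5. Examine Rag-deficient mice carrying only naive T cells of irrelevant specificity. Resemblance to reconstituted mice argues against induction by inflammatory cytokines.
6. Divide the fold change in light by that in producer number. This rough per-cell estimate should agree in direction with qPCR.

The prediction may fail when producers are a small, selectively lost population or when colitis contributes substantial leukocyte RNA. Expect weaker effects in the small intestine and in germ-free or antibiotic-treated mice, which have less hyperplasia to reverse.

The imaging evidence is thin and laboratories do not all agree, so establish direction and size in your own colony. Feedback is inferred from genetic controls and bulk mRNA, and demonstrating increased transcription per cell requires nascent RNA from sorted producers. Neither imaging nor qPCR measures available IL-7 protein.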